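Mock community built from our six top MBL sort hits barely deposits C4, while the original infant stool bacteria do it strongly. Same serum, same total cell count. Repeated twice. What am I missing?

My first suspicion is that your six cultured strains don't bind MBL as the stool cells did. Stain each strain, the mock and the stool bacteria for both MBL and C4 in the same serum, using calcium-containing buffer. The results should separate these possibilities:

1. If the strains bind little MBL, you may have the wrong strains, growth conditions or hits. A 16S match doesn't guarantee the same surface glycans. Try another medium and growth phase, check the hits against sort blanks, and if necessary isolate directly from the MBL-positive fraction.
2. The stool signal may not depend on MBL. Antibodies can drive C4 deposition through C1q, and ficolins can also contribute. Compare stool with and without about 100 mM mannose or a blocking anti-MBL antibody, and separately block C1q. EGTA won't distinguish these pathways because both need calcium.
3. If only one or two strains deposit C4, the mixture may dilute them or consume the available MBL. Titrate cell numbers and compare both percentage positive and intensity.
4. If MBL binds without C4 deposition, that binding may activate MASP-2 poorly. Check your serum on mannan first, since strong stool deposition doesn't prove its lectin pathway works.

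Run the stool blocking test before rebuilding the mock. If C4 survives MBL blockade, sort on C4 deposition to find the organisms responsible.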